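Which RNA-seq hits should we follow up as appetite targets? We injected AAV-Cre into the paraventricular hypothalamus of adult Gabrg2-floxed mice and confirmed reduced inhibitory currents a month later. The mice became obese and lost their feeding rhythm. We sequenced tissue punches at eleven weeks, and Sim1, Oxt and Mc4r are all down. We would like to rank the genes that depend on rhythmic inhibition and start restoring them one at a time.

Several markers of these neurons fell together, seven weeks after your last look at the cells. The punches may simply contain fewer neurons. Adult γ2 deletion can look like clean disinhibition at one month and kill cells by weeks eight to twelve. Your phenotype also matches a paraventricular lesion, whereas acute activation suppresses feeding. Hold off on ranking genes.

1. Establish survival first. Collect brains at about four, eight and twelve weeks, stain for cleaved caspase-3, and count neurons with Nissl or NeuN, independently of the viral reporter. Patching samples only survivors. Include Cre-injected wild-type mice to detect vector toxicity.

2. Record feeding and weight from injection onward, and compare their onset with that of degeneration. Where neurons have died, neither the obesity nor the expression changes can be assigned specifically to altered signaling.

3. For the rhythm question, replace the gene. Combine the floxed allele with a Rosa26 lox-stop-lox γ2 copy and inject Cre in adulthood, swapping native expression for constant expression. Developmental manipulations may be compensated and cannot stand in for this.

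4. Confirm that γ2 protein is near normal and constant at four times of day, that inhibitory currents persist without a day–night difference, and that neurons survive to the day of tissue collection. Sequence these mice and their controls at matched times of day, and rank candidates from that comparison.

5. To separate responsiveness from mean activity, clamp activity low with Kir2.1 and high with NaChBac, checking survival in each. Compare c-Fos after fasting and after two hours of refeeding. If both clamps remove that response and cause obesity, lost responsiveness is the likelier explanation.

The evidence for degeneration is largely qualitative and limited to this subunit and nucleus. Excitotoxicity is inferred, and the share of obesity due to cell death is unknown, so your own time course matters.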